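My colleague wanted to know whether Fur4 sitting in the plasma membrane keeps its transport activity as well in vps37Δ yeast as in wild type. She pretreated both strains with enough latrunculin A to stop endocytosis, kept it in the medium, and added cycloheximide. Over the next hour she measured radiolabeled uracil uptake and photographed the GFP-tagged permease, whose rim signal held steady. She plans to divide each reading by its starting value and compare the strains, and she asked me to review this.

Curves like these arise when the supply of new permease is cut off and uptake follows the molecules already made. Ordinarily, three things shape them: removal from the surface, return from endosomes, and the activity of the permease that remains. Cycloheximide can distort the second, since it prevents detectable return of internalized Fur4 in vps37Δ cells. A chase can thus make a sorting mutant look normal, and a question about recycling calls for promoter shutoff without the drug.

I checked whether that concern applies here, and it does not. Endocytosis was stopped before the chase began, and the steady rim signal agrees with that. The molecules she cares about never leave the surface, so they have no return journey for the drug to block. Cycloheximide simply keeps fresh synthesis from masking a loss of activity.

Her analysis should go ahead as planned. She should plot 100 × uptake / starting uptake against time, compare independent cultures of each strain, and describe the result as persistence of surface transport activity with endocytosis blocked.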